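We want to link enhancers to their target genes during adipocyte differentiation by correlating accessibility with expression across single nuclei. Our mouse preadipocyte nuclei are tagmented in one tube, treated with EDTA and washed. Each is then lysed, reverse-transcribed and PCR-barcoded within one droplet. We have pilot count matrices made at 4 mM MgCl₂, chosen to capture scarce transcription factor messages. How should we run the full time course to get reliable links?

Tagmented nuclei here lyse in abundant magnesium. Surviving Tn5 can presumably cut newly exposed DNA, and leftover adapters can prime amplification. With P peak reads among N total, adding B off-peak reads lowers the fraction in peaks to P/(N+B), weakening links at fixed depth.

Lowering magnesium shrinks B but sacrifices RNA. Therefore keep 4 mM and intercept both sources before encapsulation, using final concentrations of 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked adapter-complementary oligonucleotide. Before computing links, verify that the fraction approaches a 2 mM control's with RNA yield preserved.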